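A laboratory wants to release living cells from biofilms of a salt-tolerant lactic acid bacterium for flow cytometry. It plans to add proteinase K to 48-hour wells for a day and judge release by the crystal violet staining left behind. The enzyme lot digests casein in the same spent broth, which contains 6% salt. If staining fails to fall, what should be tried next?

Inactive enzyme would be the first suspect, but the casein digestion excludes it. The weaker link is the assumption that breaking a polymer must make a deposit paler. Material leaves when its supporting framework is cut. Cutting anything else may simply expose more places for dye to bind.

Protein may be that nonessential component here. Protease can actually intensify the staining of such a biofilm, possibly because the cells spread into a looser layer while remaining anchored. Raising the dose could therefore waste days, and periodate, the customary second choice, can intensify staining too.

The next reagent to try is DNase I. It is easily passed over as suitable only for young biofilms and low-salt buffers, yet extracellular DNA may support a two-day-old lactic acid bacterial film, and DNase can reduce its staining in spent broth at 6% salt. As this is not established for every strain, add it directly to 48-hour wells for 24 hours, beside complete-buffer controls and cell-free blanks. If it frees cells, the wells should stain less and the liquid should yield higher cell counts than the controls.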